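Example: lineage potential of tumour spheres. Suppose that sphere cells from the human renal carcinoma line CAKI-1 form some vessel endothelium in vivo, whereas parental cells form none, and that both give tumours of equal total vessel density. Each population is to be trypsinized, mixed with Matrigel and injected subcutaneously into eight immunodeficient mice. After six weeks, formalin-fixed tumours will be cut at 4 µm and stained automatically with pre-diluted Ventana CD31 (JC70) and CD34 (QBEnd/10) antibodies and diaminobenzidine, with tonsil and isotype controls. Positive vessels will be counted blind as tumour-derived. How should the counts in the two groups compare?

Brown deposit marks wherever the detection reagent binds, so let's ask what we would see if every vessel came from the mouse. If the primary antibodies recognised mouse endothelium, both groups would stain heavily and, with equal vessel density, give similar counts. That would require substantial cross-reactivity, but JC70 and QBEnd/10 recognise the human antigens and do not appreciably stain mouse vessels in paraffin sections. Host vessels should therefore stay negative.

Both primaries are mouse antibodies, though, so our anti-mouse detection reagent could also bind host immunoglobulin in vessel lumens. This should be negligible in SCID or NSG mice, although nude mice can give some background. To erase the difference, it would have to resemble crisp endothelial staining in many vessels, and our isotype controls on tumour sections would reveal that. Tonsil, meanwhile, confirms that the human antigens can be detected after processing.

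We should therefore count more positive vessels in the sphere-derived tumours, with essentially none in the parental tumours. The positive vessels will probably be a minority among unstained host vessels. Equal total density does not obscure the comparison, because we are counting only the human fraction.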